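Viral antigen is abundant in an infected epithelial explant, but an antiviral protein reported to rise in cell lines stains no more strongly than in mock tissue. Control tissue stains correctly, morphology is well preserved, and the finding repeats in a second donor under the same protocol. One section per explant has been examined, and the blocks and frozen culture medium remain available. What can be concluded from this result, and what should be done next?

You can conclude that the explants are infected and that no increase was detectable in those sections at that time point. That may well be real, since differentiated tissue often responds differently from dividing cell lines and many viruses suppress antiviral responses. However, one section each from two donors cannot establish that induction is absent.

Start with the blocks, because a rise confined to infected cells or their neighbours is easily missed. Cut three or more well-spaced levels, co-stain for viral antigen and the protein, and measure intensity per cell in infected cells, their uninfected neighbours and mock epithelium. Include a primary antibody dilution series, as a good control does not show that the assay can resolve a modest change. Infected and mock pellets of a responsive cell line, processed identically, test that directly.

If the mock already stains strongly, compare it with uncultured tissue, since culture itself may have raised the baseline. RNA in situ hybridisation gives an independent check, especially if the antibody recognises related proteins.

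Next, if the protein is interferon-inducible, assay the medium for type I and III interferons and stain for MX1 or ISG15. Positive results would suggest a selective lack of induction, while negative results would suggest little interferon response so far.

The harvest may also have preceded the response. In BK polyomavirus-infected urothelium, for example, APOBEC3 lags behind viral antigen, appearing at about three weeks around infected cells being extruded. Your system may differ, but check your sections for lysis and extrusion, and favour later harvests if both are absent.

If everything remains flat, run a time course including later as well as earlier harvests in further donors, with an interferon-treated explant, before reporting that the cell-line finding does not hold in this model.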